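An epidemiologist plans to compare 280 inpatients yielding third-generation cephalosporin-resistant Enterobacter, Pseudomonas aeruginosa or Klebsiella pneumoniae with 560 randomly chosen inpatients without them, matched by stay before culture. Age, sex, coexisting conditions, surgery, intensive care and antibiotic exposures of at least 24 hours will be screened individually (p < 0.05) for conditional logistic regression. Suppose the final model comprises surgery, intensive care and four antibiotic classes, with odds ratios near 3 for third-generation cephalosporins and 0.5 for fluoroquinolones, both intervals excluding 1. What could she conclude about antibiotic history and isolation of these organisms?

Matched case-control methods grew up largely around chronic diseases. They rely on controls representing the population that produced the cases, comparable opportunity for exposure, and exposure preceding the outcome. Hospital infections could strain these assumptions, since longer stays bring both more antibiotics and more chances to acquire organisms. Here, random inpatient controls and matching on stay before culture meet them reasonably well, with exposures counted up to that point.

The absence of coexisting conditions from the final model deserves thought, because sicker patients may receive different drugs and also acquire more resistant bacteria. Screening by p value can discard a real confounder, but with 840 patients, a common condition strongly related to case status would probably be retained. As a rough illustration, a condition that doubles risk and occurs in 50% of treated versus 25% of untreated patients inflates an odds ratio only about 1.2-fold. That falls far short of 3, and surgery, intensive care and length of stay already capture some illness burden. Explaining 0.5 would require fluoroquinolone recipients to be at substantially lower underlying risk even after those adjustments, which is possible but less likely.

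The method also assumes a clearly observed outcome, whereas carriage is often silent and antibiotics can suppress growth in cultures. Fluoroquinolones are active against many of these strains, so they could reduce recovery without preventing acquisition. That would matter for a claim about transmission, but her stated outcome is isolation.

She could conclude that, among inpatients with comparable stays and after adjustment for the other model variables, third-generation cephalosporin exposure is associated with about three times the odds of isolating these resistant organisms, and fluoroquinolone exposure with about half the odds. This fits selection by cephalosporins and suppression by fluoroquinolones. These are credible associations for the three organisms pooled, although they do not establish that switching prescriptions would reduce resistance.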